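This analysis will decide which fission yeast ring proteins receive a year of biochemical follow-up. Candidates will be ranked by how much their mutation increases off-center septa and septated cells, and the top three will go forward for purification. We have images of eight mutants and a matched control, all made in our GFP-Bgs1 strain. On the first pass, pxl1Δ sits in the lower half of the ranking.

A ranking taken straight from these images could wrongly discard Pxl1. GFP-Bgs1 partly relieves ring sliding and septation defects in pxl1Δ without improving the already centered control, so its score is probably too low. An rng2 mutant lacking IQ motifs reportedly benefits too. Other candidates may be helped, harmed or unaffected, which could reorder the ranking.

We will therefore cross out the tag and stain tagged and untagged versions of every strain with Calcofluor White. A septum will count as displaced when 100 × (L/2 − d)/L exceeds 10, where L is cell length and d is distance to the closer tip. We will retain the offset distributions and record single and multiple septation separately.

Ranks will use each untagged mutant's excess over the untagged control. Tagged excess minus untagged excess will estimate bias, with confidence intervals across cultures and negative values signaling rescue. Because the pxl1Δ evidence comes from one construct, we will measure this for ours in every mutant. Pxl1 stays on the shortlist until its untagged score is available.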